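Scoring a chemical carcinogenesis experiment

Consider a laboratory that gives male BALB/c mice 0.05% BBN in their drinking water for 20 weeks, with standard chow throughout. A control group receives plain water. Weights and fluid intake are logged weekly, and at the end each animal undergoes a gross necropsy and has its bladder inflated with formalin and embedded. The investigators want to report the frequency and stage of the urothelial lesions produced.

The animals are males, and that makes the bladder the appropriate organ to score. Sex matters in this strain because females on the same dose and chow usually develop invasive carcinoma of the renal pelvis or ureter by 17–20 weeks, with bladder cancer in only a small minority. They often waste and die early, and explaining those losses requires sections of both kidneys and ureters, along with a diet record, since feed can alter the site. On the limited evidence available, males do not share that pattern over this period.

The ordinary workup therefore applies. Cut each bladder at several levels, stain with hematoxylin and eosin, and have the slides read blind to treatment. Assign each mouse its most advanced lesion, choosing among normal, hyperplasia, dysplasia, noninvasive carcinoma, and invasive carcinoma. For invasive lesions, record the depth.

Calculate incidence as mice with bladder carcinoma divided by mice examined, and give a binomial confidence interval for each group. List any unscheduled deaths and follow up gross abnormalities as usual. The embedded bladders are sufficient for the question asked.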